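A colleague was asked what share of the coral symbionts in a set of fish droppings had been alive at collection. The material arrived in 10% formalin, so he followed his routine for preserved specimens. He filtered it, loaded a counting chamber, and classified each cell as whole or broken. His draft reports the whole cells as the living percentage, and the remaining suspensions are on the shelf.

His percentage is probably too high, as a whole cell may already have been dead. The leftover suspensions can still answer the question: Symbiodiniaceae fixed alive in 10% formalin are reported to keep excluding trypan blue. He should add two volumes of 0.4% dye to three of suspension, wait five minutes, and divide the golden-brown count by the sum of brown and blue symbionts. This behavior has had little independent checking, so he should first confirm that identically fixed healthy cells stay brown and heat-killed ones turn blue, ideally after similar storage.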